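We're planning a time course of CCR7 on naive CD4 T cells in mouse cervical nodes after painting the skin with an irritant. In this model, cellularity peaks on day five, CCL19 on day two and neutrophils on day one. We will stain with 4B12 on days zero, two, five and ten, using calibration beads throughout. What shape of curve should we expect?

Best answer: Beads will keep the instrument steady, but you're following a single binding site through a changing molecular environment. Whenever access to such a site falls, the apparent amount falls with it. Think of huntingtin protein deposits, which look hollow with one antibody and solid with another. The cause is unknown, but the first antibody's site is probably less available in the middle.

Your equivalent of that dark middle could be day two, when there is most ligand to occupy the receptor. I'd suspect a dip followed by recovery, which would be easy to misread as CCR7 being withdrawn and replaced.

Clone 4B12 can bind poorly to CCR7 carrying CCL19. This hasn't held up in every lab, so produce two curves and see. At each time point, mock-wash half of every cold suspension. Put the other half in ice-cold 0.2 M acetic acid with 0.5 M NaCl for 15–60 seconds, choosing beforehand a duration that spares control staining. Neutralise, wash twice and stain both. A dip due to masking should flatten after acid. For any dip that survives, examine permeabilised staining and mRNA.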